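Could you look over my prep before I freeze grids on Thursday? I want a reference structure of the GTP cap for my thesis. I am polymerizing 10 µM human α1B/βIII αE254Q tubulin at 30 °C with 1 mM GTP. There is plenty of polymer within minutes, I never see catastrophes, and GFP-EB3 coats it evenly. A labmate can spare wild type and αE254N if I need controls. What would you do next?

Borrow both proteins and postpone freezing. Q alone passes those checks, yet it assembles too readily, grows curved and probably understates cap expansion twofold. Its small defect likely adds up across the lattice, and mixing mutants interrupts that repetition.

Try one part Q to four parts N, keeping your total concentration. Adjust Q between 5% and 30% until seeded microtubules grow straight, evenly coated and at wild-type speed. Next, compare nucleation and persistence length with wild type, and look for predominantly 13 protofilaments without glycerol. Freeze that blend without EB3, and call the structure a mimic.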